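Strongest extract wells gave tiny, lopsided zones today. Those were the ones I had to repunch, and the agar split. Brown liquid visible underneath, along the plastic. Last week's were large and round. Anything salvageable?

The diameters from those wells aren't salvageable, but the extract is probably fine. Repunching split the agar, and the brown liquid underneath is extract that escaped along the plastic instead of diffusing evenly from the well. That explains the tiny, lopsided zones.

Photograph the plates and record those wells as leaked. Any clearing suggests activity, provided the solvent control is blank, but don't use it to rank potency. You can keep readings from intact wells with round zones well away from the leaks, as long as the controls look normal.

Repeat on fully set plates about 4 mm deep, roughly 25 mL in a 90 mm dish. Punch once, straight down with a sharp borer, and lift the plug with a sterile needle without levering. If a well tears, use a spare position or another plate. Sealing each base with a small drop of molten agar helps prevent leaks. Load equal volumes below the rim, check underneath for seepage, and let the liquid soak in before moving the plates.

Include last week's extract if you have any, plus a twofold and fourfold dilution of today's. If intact wells still give small zones while the old extract works, look at the new batch's potency or solubility. If splitting persists, dry the extract onto paper discs and run your comparisons that way.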